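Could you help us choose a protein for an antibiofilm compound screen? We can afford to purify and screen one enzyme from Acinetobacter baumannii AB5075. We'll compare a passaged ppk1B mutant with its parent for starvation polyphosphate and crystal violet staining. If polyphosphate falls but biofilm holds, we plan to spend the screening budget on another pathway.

Your mutant covers only one of this strain's two PPK1 enzymes. In passaged cultures, ppk1B disruption lowers starvation polyphosphate yet spares biofilm, while a ppk1A mutant loses biofilm with no clear polyphosphate drop. Your rule could discard a useful candidate.

Labs get differing results, so measure both readouts and growth in both mutants yourself, matching phase variant and passage history. PPK1A likely controls biofilm, though neighboring genes or a background change could be responsible. If its mutant loses biofilm while growing normally, try complementation, and purify PPK1A if biofilm returns.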